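At first reading, I would take few colonies to mean few living bacteria. But Pseudomonas aeruginosa held briefly in phosphate-buffered saline can plate poorly on rich agar containing triclosan, which it normally resists, while remaining alive. The mechanism is unknown. What I take away is that earlier handling can change performance without changing survival.

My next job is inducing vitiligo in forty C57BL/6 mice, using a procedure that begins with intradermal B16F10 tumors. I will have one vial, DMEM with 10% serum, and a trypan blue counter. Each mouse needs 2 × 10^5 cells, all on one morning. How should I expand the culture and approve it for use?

My expansion is the equivalent of the saline, and the skin is the demanding plate. If I gain numbers by filling dishes, the cells will turn dark and dendritic, probably through differentiation, and remain viable. I would get poorer tumors and less vitiligo, and might fault the induction procedure.

Changing the final buffer won't address this, since the trouble arises during growth. I'll split first at 50–60% confluence and stay below 80% through three to five passages, adding dishes as needed. Pellets should be gray to white. A black one means a fresh thaw even at 95% viability, so I'll request a spare vial.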